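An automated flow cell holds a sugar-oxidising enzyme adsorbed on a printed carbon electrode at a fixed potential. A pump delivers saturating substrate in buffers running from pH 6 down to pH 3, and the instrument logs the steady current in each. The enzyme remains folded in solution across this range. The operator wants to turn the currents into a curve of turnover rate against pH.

Most people would plot current directly as activity. However, i = nFAΓk, with n electrons per turnover, Faraday constant F, area A, active coverage Γ and turnover rate k. Acid may irreversibly lower Γ on a surface despite stability in solution, so falling current is ambiguous. Returning to pH 6 restores k for surviving enzyme, giving i_after/i_before = Γ_after/Γ_before. Measure this ratio with a fresh electrode for each progressively lower pH, and keep only points whose recovery matches a control pumped at constant pH. Each enzyme and surface needs its own check.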